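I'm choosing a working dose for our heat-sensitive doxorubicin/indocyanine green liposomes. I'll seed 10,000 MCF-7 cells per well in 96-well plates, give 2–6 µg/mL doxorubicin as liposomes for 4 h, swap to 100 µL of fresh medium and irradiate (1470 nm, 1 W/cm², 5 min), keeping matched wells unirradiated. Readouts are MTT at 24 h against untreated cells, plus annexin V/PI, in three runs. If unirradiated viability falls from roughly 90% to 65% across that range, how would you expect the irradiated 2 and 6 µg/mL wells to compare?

Normally I'd expect heat-triggered release to kill more cells at 6 than at 2 µg/mL, but could the laser do damage by itself? Indocyanine green absorbs near 800 nm, whereas 1470 nm is strongly absorbed by water. Your 100 µL is about 3 mm deep, enough to absorb essentially the whole beam.

If the beam fills a 0.32 cm² well, that delivers roughly 96 J to liquid needing only 0.42 J per degree. The initial heating would be roughly 45°C per minute. Even with substantial losses to the plate and evaporation, I'd expect temperatures above 50–60°C, which kill cells within minutes without any drug. Your unirradiated controls would make that look like excellent liposome performance.

I'd measure the temperature in medium alone, add laser-only and free doxorubicin plus laser wells, and switch to about 808 nm before choosing a dose.

As planned, both the 2 and 6 µg/mL wells will probably be near the MTT floor and largely PI-positive, with little difference between them, because the heated medium kills both.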